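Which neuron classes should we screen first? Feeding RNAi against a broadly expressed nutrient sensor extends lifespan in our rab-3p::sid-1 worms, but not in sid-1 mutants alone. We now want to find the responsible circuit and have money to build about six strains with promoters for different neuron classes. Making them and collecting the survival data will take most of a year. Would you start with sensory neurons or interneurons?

First confirm that there is a circuit to find. The rab-3 promoter can also drive intestinal expression from about adult day 5, so your extension could come from neurons, gut or both. If it comes from the gut, all six strains could be negative. Your sid-1 control lacks the transgene and cannot reveal this.

Few lines have been characterized, so measure reporter silencing in your strain's intestine on days 1, 5 and 10. Also test lifespan with verified intestinal knockdown using nhx-2p::rde-1 rescue. Build the panel if silencing stays neuronal or gut knockdown has no effect.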